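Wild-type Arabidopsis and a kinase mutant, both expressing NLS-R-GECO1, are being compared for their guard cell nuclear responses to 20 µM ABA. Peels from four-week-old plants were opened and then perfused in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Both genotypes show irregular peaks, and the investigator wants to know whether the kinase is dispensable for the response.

Question 1: Do these peaks establish that both genotypes respond to ABA?

They do not. The buffer's 20 µM CaCl₂ can itself generate nuclear peaks despite 50 mM KCl, concealing a defect.

Question 2: What should change?

Open stomata as before, but omit CaCl₂ from the five-minute baseline and the 45-minute ABA treatment, keeping the time without calcium short.

Question 3: With evidence from only one laboratory, how would you verify the change?

Record vehicle controls in both buffers for the entire duration. Without calcium, these should stay flat, while ABA should still activate wild type.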